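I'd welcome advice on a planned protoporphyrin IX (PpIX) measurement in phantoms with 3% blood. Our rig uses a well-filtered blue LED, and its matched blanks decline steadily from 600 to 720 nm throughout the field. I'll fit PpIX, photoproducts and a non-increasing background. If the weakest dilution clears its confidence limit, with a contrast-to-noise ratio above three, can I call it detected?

You are building an assumption into the fit, and a false one would surface in the amplitudes you estimate. A voltage dye, for instance, seems too sensitive when its calibration assumes exaggerated sodium and chloride permeabilities.

For your assumption to do damage, the true background has to rise somewhere. That happens under a surgical microscope's filtered lamp, where reflected leakage can overwhelm autofluorescence and weak PpIX is probably underestimated unless the slope is freed.

However, you have a well-filtered LED and blanks that fall across the whole field. Those are the conditions in which a decreasing background is adequate, since the constraint excludes nothing that is there. Run the fit as planned. If both criteria are met, report that dilution as detected at 3% blood.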